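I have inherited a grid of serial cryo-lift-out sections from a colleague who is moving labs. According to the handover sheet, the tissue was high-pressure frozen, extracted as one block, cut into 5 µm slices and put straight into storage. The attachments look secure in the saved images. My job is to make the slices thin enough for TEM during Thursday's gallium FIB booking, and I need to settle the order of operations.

Nothing has covered these tops since cutting. If I simply polish the fronts and coat them, I should expect curtaining even at low current, probably because an unprotected top transfers its roughness into the face. So I will first cap the tops with organometallic platinum for about 20 seconds, then polish the leading faces through it at 1 nA, and then coat those faces for about 60 seconds. Success varies between labs, so I will check one lamella by cryo-TEM for unbroken platinum and even thickness before continuing.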